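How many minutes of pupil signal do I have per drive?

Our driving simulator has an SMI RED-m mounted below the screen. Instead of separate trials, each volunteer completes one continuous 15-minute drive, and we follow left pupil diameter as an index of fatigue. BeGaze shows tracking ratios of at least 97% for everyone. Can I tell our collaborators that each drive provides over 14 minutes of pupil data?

You need the raw export first. SMI's ratio treats blink time as tracked, and its blinks apparently have no upper length limit. Long dropouts can qualify, so even 98% can conceal the loss of over a third of one eye's signal.

Count unprocessed left-eye samples with a positive diameter and no blink label. Divide by the sampling rate for seconds, then by 900 for coverage. Also flag blinks over 5,000 ms, since real ones last a few hundred. The evidence comes from the RED250, so plot coverage against the ratio for your model.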